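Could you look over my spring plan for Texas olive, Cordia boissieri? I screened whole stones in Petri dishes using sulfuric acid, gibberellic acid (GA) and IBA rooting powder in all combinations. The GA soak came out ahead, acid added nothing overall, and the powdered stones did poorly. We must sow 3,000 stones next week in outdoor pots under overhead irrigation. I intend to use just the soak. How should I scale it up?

Your stones sat in dishes where GA could not escape, but your pots will be flushed at every watering. In this species, GA alone can do little better than no treatment outdoors, while acid, GA and IBA together can bring up about half the seed despite looking mediocre in dishes. Use all three for the main sowing.

The suggested reason is that scarification lets enough GA enter before it leaches, and that IBA powder encourages mold only when constantly wet. Neither idea has been tested. The evidence comes from one site and does not separate the contributions of acid and IBA, so keep comparison groups.

1. Reserve about 70 stones each for no treatment, acid only, GA only, IBA only, and acid plus GA. Give the remainder the complete sequence below.
2. Scarify dry stones in 95% sulfuric acid for 120 minutes, using a fume hood, face protection and suitable gloves and clothing. This comes first because acid would degrade the hormones.
3. Drain off the acid, then neutralize, wash and dry the stones under your laboratory's procedure for concentrated acid.
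4. Soak them in 100 mg/L GA for 24 hours, then drain and dry.
5. Coat them with 3% IBA powder. Applied earlier, it would come off in the soak.
6. Sow in your regular mix. Scatter the labeled comparison pots randomly among the rest, and irrigate everything as usual.
7. Record live seedlings for at least two months. Expect emergence to take about a month on average, roughly three times as long as germination in dishes.
8. Compare live seedlings per stone sown using a binomial model. When you add your dish counts, include a treatment-by-setting interaction.

If nothing comes up, test viability before blaming a treatment. Drop a step next year only if the pots show that you can do without it.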